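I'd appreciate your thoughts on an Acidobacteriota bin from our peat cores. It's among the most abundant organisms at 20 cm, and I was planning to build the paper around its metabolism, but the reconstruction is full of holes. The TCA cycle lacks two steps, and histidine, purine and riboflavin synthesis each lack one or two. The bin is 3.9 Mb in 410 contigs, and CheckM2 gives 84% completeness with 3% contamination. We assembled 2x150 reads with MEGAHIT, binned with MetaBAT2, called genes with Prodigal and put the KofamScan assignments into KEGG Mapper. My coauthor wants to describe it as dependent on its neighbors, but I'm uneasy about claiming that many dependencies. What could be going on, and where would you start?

Incompleteness is my best bet, so I wouldn't claim dependencies yet. At 84% recovery, one or two gaps per pathway are expected, and 410 contigs will split many genes. KofamScan also misses divergent Acidobacteriota proteins, and some steps may use alternative enzymes.

Start with KofamScan's detailed output. For each unannotated protein, collect hits with e-values at most 1e-5 and scores at least half the threshold, and assign a KO only if they all agree. Check domains and neighboring genes, since these proteins may act on related substrates. Run GapMind for histidine. Then see whether the affected operons hit contig ends, and search the whole assembly for the missing genes, checking that coverage and taxonomy match. If they turn up, rebin or reassemble the recruited reads with SPAdes. Otherwise, long reads are worthwhile for something this abundant.

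Dependency becomes credible when most of a pathway is absent, including in near-complete relatives. Until then, write "not detected" and build the paper around what it encodes.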